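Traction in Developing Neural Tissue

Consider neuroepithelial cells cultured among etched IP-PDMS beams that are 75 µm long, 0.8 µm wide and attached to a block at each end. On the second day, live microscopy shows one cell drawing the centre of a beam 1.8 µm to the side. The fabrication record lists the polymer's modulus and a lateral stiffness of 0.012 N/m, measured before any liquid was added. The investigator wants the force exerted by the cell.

The stiffness in F = kδ must be measured in liquid, by pressing the beam sideways at midspan with an AFM. Wetting can lower it roughly sixfold, whereas warming and two days of incubation add little. Here, an apparent 22 nN would provisionally become about 4 nN. The ratio is known for only one design and needs checking for others. Theory errs in the opposite direction: wet beams can be three to eight times stiffer than models without prestress predict. Such models should neither substitute for the wet measurement nor rescale it.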